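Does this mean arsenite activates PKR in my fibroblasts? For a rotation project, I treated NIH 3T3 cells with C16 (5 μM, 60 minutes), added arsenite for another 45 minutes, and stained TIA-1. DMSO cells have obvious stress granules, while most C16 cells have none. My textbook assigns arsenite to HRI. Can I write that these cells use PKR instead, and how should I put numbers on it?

Writing that would mistake missing granules for missing kinase signaling. At your dose and timing, C16 can wipe out most granules even though eIF2α is phosphorylated as strongly as ever. Your textbook can be right about HRI and still tell you nothing about this drug's effect.

C16 resembles actinomycin D in causing HuR and TIA-1 to accumulate in the cytoplasm. The working model is that granules appear when freed mRNA exceeds the proteins available to keep it dissolved, and these arrivals restore the balance. Thus even aggregation-prone TIA-1 can rise while granules decline.

The most useful thing you can do is stain HuR after DMSO or C16, both before and after arsenite. Take mean nuclear brightness over mean cytoplasmic brightness, cell by cell. A smaller value with C16 shows that the shift occurs in your fibroblasts.

Co-stain native YB-1 for scoring, because TIA-1's changing background makes it unreliable here and overexpressing YB-1 suppresses granules. Your score is total granule area times the amount by which mean granule brightness exceeds the surrounding cytoplasm. Plot it against the HuR value across several doses and pretreatment lengths. Don't assume that a low dose avoids relocation. PKR knockdown is the more direct test of your idea.

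Next, blot for phospho-eIF2α. If it hasn't dropped, reduced eIF2α kinase activity cannot explain your images.

Then try 10 μM VER-155008 plus 2.5 μg/ml puromycin as the stress, and rinse away C16 while that stress continues. Granules should reappear as HuR returns to nuclei, over an hour or so.

Finally, you can test nuclear involvement. Give 1 μM cytochalasin D for an hour, centrifuge coverslips inverted for 25 minutes at 8,000 × g and 34°C, wash, and wait an hour. Repeat your treatment and compare neighbors with and without nuclei. Actinomycin D needs the nucleus to suppress granules, but this is unproven for C16.

Word your conclusion cautiously, since the HuR connection is a correlation from one kidney cell line.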